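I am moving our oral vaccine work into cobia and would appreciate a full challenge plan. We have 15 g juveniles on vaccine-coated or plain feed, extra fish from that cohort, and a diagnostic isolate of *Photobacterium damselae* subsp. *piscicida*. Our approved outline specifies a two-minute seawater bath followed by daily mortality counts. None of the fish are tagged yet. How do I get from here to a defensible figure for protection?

Mortality counts after a bath arise from two events: bacteria get into a fish, and the fish fails to control them. In yellowtail kingfish, entry seems to be the bottleneck. Intact fish die only sporadically after short baths, even at 10⁷ CFU/mL, whereas a small tail wound makes losses increase with concentration. That evidence is thin and may not transfer to cobia, so test the entry route before relying on dose.

1. Extend your approval to include wounding. Implant tags early enough to allow two to three weeks of healing.
2. Around three weeks before challenge, expose unvaccinated cobia, wounded as in step 4, to 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL. Allow about 20 per concentration across two tanks, and run intact fish alongside.
3. Check that losses increase with dose in both tanks, and pick a concentration giving 60–80% mortality. If intact cobia reach that reliably, omit the wound.
4. Otherwise, anesthetize each trial fish and make one 1–2 mm scalpel cut on its tail, keeping the operator unaware of its feed.
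5. Transfer it promptly to the aerated bath for two minutes, and confirm the concentration by plate count.
6. Divide both groups evenly among all tanks, noting accidental injuries. Kingfish are held near 22°C, but use a temperature suited to cobia that matches your pilot. Sharing removes tank bias, and uninjured kingfish rarely acquire the infection from one another.
7. Check transmission in cobia by placing wounded, sterile-bath fish in the shared tanks and on separate water. The latter reveal handling losses.
8. Euthanize moribund fish, counting them as deaths. Test them and the survivors by kidney culture and PCR.
9. Calculate relative percent survival as 100 × (1 − vaccinated mortality/control mortality).

A wound could bypass any protection your vaccine produces in the skin. Hour-long baths at roughly 10⁷–10⁸ CFU/mL can infect some other species, so consider piloting that route if surface immunity is your main interest.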